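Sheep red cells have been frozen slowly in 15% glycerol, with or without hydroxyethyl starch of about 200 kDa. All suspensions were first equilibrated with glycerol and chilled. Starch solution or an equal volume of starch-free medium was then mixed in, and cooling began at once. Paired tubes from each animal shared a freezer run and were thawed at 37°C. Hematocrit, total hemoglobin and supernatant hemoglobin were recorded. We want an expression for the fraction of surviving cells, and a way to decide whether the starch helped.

Compare each starch tube directly with its paired control, using the fraction of hemoglobin still inside cells. That difference is a fair measure of the starch's effect.

It would need more care with a small glucoside such as β-PMP-Glc, which protects after 5–10 minutes at room temperature but can be harmful when added cold or just before freezing. The suspected reason, still unconfirmed, is slow entry into cells or slow interaction with their membranes. Such an additive calls for a comparison of incubation times and temperatures before any verdict. A 200 kDa starch, however, works outside red cells and is in place once mixed. The existing tubes can be analyzed as usual.

The expression follows from the way lysis redistributes hemoglobin.

1. Let a thawed suspension have volume V and total hemoglobin concentration T. It contains an amount VT, however many cells have burst.
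2. Let H be its hematocrit as a fraction. Cells occupy VH, leaving a fluid volume of V(1 − H).
3. Burst cells release their hemoglobin into that fluid. If its concentration there is S, in the same units as T, the amount released is V(1 − H)S.
4. Divide the amount released by the total. Volume cancels, leaving a lysed fraction of (1 − H)S/T. Using S/T alone would overstate lysis by treating the whole sample as fluid.
5. Subtract from one and convert to a percentage, so that integrity = 100 × [1 − (1 − H)S/T].
6. For each animal, subtract control integrity from starch integrity. Average these differences and calculate a confidence interval, counting animals as the independent units.

An interval wholly above zero supports protection at this concentration and cooling rate. The conclusion concerns membrane integrity immediately after thawing. Hemoglobin oxidation and survival through washing require their own measurements.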